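What is in the part you throw away? In brain imaging, deleted frames contain the worst head movements. Average motion calculated from the surviving frames therefore flatters the scan and says nothing about how much was lost.

In flies lacking parkin, isolating mitochondria conceals most of a buildup of damage marker, probably because the injured mitochondria enter discarded fractions. One selection is digital and the other physical, but neither discards at random.

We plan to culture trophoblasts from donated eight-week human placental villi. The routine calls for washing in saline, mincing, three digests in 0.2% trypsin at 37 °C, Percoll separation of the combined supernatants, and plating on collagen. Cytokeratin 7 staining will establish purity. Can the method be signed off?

Here the unexamined discard is the tissue left after digest three. If trophoblasts detach slowly, it holds the best cells, and our stain, like the motion average, could flatter what remains.

In early rhesus villi, rounds 4–8 give much higher yield and purity than rounds 1–3, whose main impurity carries both cytokeratin 7 and vimentin. Human tissue may differ, so run a pilot before approval.

1. Continue to eight digests, making the added rounds 30 minutes each with agitation.
2. Add serum to 10% and purify each round separately.
3. After 24 hours in culture, stain for both markers and nuclei.
4. Choose rounds that yield and attach well, with at least 90% cytokeratin-positive, vimentin-negative cells. Set the endpoint where yield falls or vimentin-only cells rise.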